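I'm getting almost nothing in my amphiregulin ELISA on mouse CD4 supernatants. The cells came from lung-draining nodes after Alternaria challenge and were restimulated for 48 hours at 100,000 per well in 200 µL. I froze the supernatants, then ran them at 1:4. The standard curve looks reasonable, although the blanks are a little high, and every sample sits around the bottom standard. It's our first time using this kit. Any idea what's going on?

My best bet is that there's little amphiregulin in these supernatants, and the 1:4 dilution has put it at the detection limit. Only a small fraction of node CD4 cells will make it, and with high blanks, your readings may just be background. I'd consider these causes in order:

1. The samples are too dilute. Run them neat, and next time plate 300,000 to 500,000 cells per 200 µL for 48 to 72 hours.
2. The restimulation isn't inducing it. Purified CD4 cells need antigen-presenting cells to respond to Alternaria extract. Plates coated with anti-CD3 at 2 to 5 µg/mL, plus anti-CD28 at 1 to 2 µg/mL, work for IL-5 and IL-13, but can keep node Th2 cells from becoming ST2-positive amphiregulin producers, even with IL-33 present. So also try five days at 0.5 million cells/mL in just IL-2 (100 U/mL) and IL-33 (25 ng/mL). This suits helminth-primed cells but is less certain after Alternaria, so check it against IL-2 alone.
3. Background is hiding a weak signal. Wash four or five times with short soaks, use fresh substrate and the recommended BSA grade, and prepare standards and blanks in culture medium when running neat samples.
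4. Amphiregulin is staying on the cells or being consumed. It must be shed from the membrane and can be taken up through EGFR, so measuring it in the cells may work better.

The quickest check is one plate with your leftover supernatants neat, medium alone, and both supernatant and medium spiked with a mid-range standard. Recovery of roughly 80 to 120% means the assay works and the samples really are low. Poor recovery points to interference, so try 1:2 with matched standards. Measure IL-5 or IL-13 too, since plenty of either shows that the challenge and restimulation worked, though not that the conditions suit amphiregulin. A single freeze is unlikely to matter.

In the next experiment, include CD4 cells from the challenged lungs, where producers should be more frequent, and save the pellets for RNA. If neat supernatants still read low, switch to Areg qPCR or intracellular staining after four hours of PMA, ionomycin and brefeldin A. Include Foxp3 in that panel, because Tregs may be a substantial source.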